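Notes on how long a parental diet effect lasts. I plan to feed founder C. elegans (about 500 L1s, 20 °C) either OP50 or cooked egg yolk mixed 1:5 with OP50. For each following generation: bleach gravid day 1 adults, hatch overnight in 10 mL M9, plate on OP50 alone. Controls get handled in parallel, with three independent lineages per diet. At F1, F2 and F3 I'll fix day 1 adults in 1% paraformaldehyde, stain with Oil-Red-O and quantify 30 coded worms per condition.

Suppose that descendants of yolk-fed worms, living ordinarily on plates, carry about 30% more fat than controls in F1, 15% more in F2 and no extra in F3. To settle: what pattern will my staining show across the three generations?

The step most likely to do more than its intended job is the overnight hatch. M9 synchronizes larvae by starving them, and starvation can alter lipid metabolism and inherited gene expression. Both lineages receive it, so a shared effect would not create a diet difference. To change the pattern, it would have to erase the inherited state or affect yolk descendants differently enough to rival a 15 to 30% gap. That is possible, but pronounced lasting effects are mainly associated with days of arrest. Here the larvae wait only some hours after hatching, then feed for about three days and build nearly all their adult fat anew. Better provisioned F1 larvae might recover slightly sooner, which matching adults by stage would accommodate.

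Bleach could also select among embryos or damage them. However, the eggshell protects them during a brief treatment, and selection would require substantial losses that differed by diet. Normal hatching in both groups would make this unlikely. Bleaching and washing also remove residual egg yolk, so the descendants will not keep eating it.

The staining itself could distort the size of the difference. Paraformaldehyde does not fix neutral lipid, the isopropanol normally used with Oil-Red-O can extract a little, and the dye stains eggs as well as intestine. With identical processing, proportional losses largely cancel, while background and saturation in dense regions tend to compress differences. They are unlikely to hide a 30% excess in unsaturated images, although 15% will be less conspicuous.

The staining should therefore follow the underlying pattern: clearly higher in F1, modestly higher in F2 and indistinguishable from controls in F3. Rough ratios to same-generation controls are 1.3, 1.15 and 1.0, possibly somewhat compressed, with F2 the hardest difference to resolve. The overnight hatch can stay as planned.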